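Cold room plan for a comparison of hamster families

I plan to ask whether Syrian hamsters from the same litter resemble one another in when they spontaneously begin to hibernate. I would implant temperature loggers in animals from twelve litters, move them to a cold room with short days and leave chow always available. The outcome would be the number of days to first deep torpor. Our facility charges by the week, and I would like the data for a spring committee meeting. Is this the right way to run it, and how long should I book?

Best answer: Yes, run it as you describe. Expect onset at around three months, and book well beyond that so that you catch the late starters.

That wait can be an avoidable obstacle when someone simply needs hibernating hamsters by a certain date. In one outbred Syrian stock, three weeks at 5 °C with 8 hours of light, followed by 10, 5 and then 3 g of food daily in the same conditions, brings almost all into hibernation about a month after they enter the cold. Food shortage is probably the trigger, although that is not established.

Your outcome, however, is the day on which each animal starts spontaneously. Rationing would give you the date of entry under an imposed diet, which is a different trait. That holds whatever explains the faster onset, so the waiting time is the very thing you need to preserve.

Here is how to proceed.

1. Implant the loggers and allow full recovery before cooling. Record each animal's litter, sex, age and weight.
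2. Assign cage positions at random, so that littermates do not all share a cold corner or a bright shelf.
3. Start everyone at 5 °C with 8 hours of light daily, and keep those conditions steady. Provide the same bedding throughout, with unlimited chow and water.
4. Define deep torpor in advance, and log core temperature at least every 90 minutes.
5. Agree with your veterinarian when to warm and feed an animal that fails to arouse, and arrange checks that would detect this in time.
6. Record first entry separately from later cycles of torpor and spontaneous rewarming.
7. Compare onset within and between litters using a time-to-event analysis. Keep animals that have not entered by the end as censored observations.

Reserve about five months, keep the hoppers full and let each hamster start in its own time.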